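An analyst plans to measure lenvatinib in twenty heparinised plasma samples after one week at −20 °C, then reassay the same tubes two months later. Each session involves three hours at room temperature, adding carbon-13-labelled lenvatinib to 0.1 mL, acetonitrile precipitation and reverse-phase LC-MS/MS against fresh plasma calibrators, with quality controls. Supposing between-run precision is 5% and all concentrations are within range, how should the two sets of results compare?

The second results would be systematically lower if lenvatinib broke down during the extra two months frozen, the second thaw or the additional three hours on the bench. Fresh calibrators and an internal standard added at extraction would not correct such a loss. However, lenvatinib is a chemically robust molecule near neutral pH, with no ester for plasma esterases to cleave and no readily oxidised thiol or catechol. Its amide and urea groups need much harsher conditions to hydrolyse appreciably, so this handling should cause negligible loss.

That leaves ordinary analytical variation, with the carbon-13 standard correcting for recovery and ionisation in each session. Two measurements with 5% precision give a difference with a standard deviation of about 5% × √2, or 7%.

The two sets should therefore agree, with no meaningful downward trend. Roughly two-thirds of pairs should fall within 7% of each other, and about nineteen of the twenty within 14%.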